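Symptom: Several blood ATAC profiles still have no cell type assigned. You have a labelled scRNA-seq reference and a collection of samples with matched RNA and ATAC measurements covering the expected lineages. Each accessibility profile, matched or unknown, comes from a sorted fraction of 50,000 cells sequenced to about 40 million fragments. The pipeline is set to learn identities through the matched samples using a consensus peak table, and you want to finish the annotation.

An individual cell yields fragments from only a small share of its open sites. That sparsity is the likely reason why summing accessibility by gene can improve label transfer through paired single-cell data. Here, each profile pools 50,000 cells and is deeply sequenced. Individual peaks are already well measured, so collapsing them would discard informative distal enhancers with little noise left to remove.

Proceed with the peak table.

1. Count the same consensus regions in the matched and unknown fractions, and apply the same depth normalization and log transformation.
2. Score the matched samples' RNA against the reference cell types.
3. Fit a model from their peak values to those scores, for example by partial least squares, choosing its complexity by cross-validation.
4. Predict scores for the unknown fractions and assign the highest-scoring type.

Confirm performance on matched samples left out of training, ideally from a separate donor. If a fraction scores highly for two lineages, inspect its sort purity and marker loci before accepting a single name.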